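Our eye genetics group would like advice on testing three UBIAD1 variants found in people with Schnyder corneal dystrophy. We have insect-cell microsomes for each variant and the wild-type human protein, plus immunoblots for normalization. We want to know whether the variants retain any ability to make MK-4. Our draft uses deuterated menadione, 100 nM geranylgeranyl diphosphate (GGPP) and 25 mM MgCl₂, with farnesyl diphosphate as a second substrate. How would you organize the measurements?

Make zero added magnesium your starting condition for MK-4. Despite the family's usual requirement, wild-type microsomal UBIAD1 uses GGPP best unsupplemented, while magnesium up to 30 mM enhances its use of farnesyl and geranyl diphosphate. Your draft could push a weak variant's MK-4 below detection while leaving its MK-3 visible.

1. Combine 5 µg protein with 100 nM each of menadione and donor in 1 mL of 100 mM Tris-HCl, pH 8.5, containing 1 mM DTT. Run mock-infected microsomes too.
2. Test every protein and donor at 0, 0.1, 1, 10 and 30 mM MgCl₂, since a variant may respond differently from wild type.
3. Hold at 37 °C for three hours, stop with ethanol, spike in internal standard and analyze hexane extracts by LC-MS/MS.
4. Normalize to expression and compare each variant with wild type at matched, stated magnesium concentrations.

The evidence across laboratories is inconsistent, so confirm the wild-type trend first. If you move to patient-cell membranes or purified protein, determine the best magnesium and pH afresh.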